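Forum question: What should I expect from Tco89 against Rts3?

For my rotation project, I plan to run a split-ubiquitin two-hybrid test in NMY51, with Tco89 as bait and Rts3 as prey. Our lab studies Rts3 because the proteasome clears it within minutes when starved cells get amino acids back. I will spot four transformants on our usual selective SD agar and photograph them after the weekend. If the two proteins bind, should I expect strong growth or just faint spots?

Best answer: Expect no signal. This pair scores negative on ordinary plates, yet gives a signal on plates containing the proteasome inhibitor MG-132 with DMSO and SDS. Your usual agar would probably miss it because Rts3 is degraded, although the mixture might instead stabilize the bait or the released reporter factor.

Pour both selective and growth-control SD agar with 75 µM MG-132, 0.5% DMSO and 0.003% SDS. Copy all three, since the gain belongs to the whole mixture. Spot your pair and control preys, including a negative one, on these plates, on plain plates and on plates with only DMSO and SDS. Score after three days at 30°C, and immunoblot both fusions under each condition.

Pair-specific growth only with the full mixture, together with more Rts3, supports masking by degradation. Growth that appears with DMSO and SDS alone points to those additives, and selective growth of the negative control points to background. If Rts3 does not rise, a signal suggests another drug effect and a blank is uninformative. Include the supplemented plates in your first run.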